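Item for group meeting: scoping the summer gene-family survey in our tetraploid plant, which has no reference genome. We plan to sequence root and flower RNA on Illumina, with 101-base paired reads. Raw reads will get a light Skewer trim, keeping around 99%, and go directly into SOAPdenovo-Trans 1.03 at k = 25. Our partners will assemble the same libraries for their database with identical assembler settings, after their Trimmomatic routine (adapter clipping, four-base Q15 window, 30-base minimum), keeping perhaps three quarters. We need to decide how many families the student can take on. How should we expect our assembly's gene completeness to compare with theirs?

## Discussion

My first instinct is that keeping 99% of reads should beat keeping 75%, because hard trimming costs coverage of weakly expressed genes. But the partners' filter isn't especially hard. A Q15 window with a 30-base minimum discards a 101-base read only if quality collapses early, the insert is mostly adapter, or its mate fails and orphans are dropped. Losing a quarter would suggest substantially flawed libraries, with more bad tails clipped from the survivors. Much of our extra sequence could therefore be junk.

How will this assembler handle it? SOAPdenovo-Trans builds a graph from exact 25-mers without weighting bases by quality, and we have no correction step. Each miscalled base can create up to 25 false k-mers. Isolated errors are usually pruned, but dense errors add branches that can break contigs. In a tetraploid, similar homoeologues already make the graph branch, so real variation and noise become harder to separate. Genes could be well covered yet emerge as fragments too short to count.

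Could the extra depth compensate? It may rescue some rare transcripts, particularly where a good mate would have been discarded. Still, we gain at most a third more reads, and they are the worst ones. Identical settings won't equalize graphs built from different inputs, while sampling only roots and flowers limits both assemblies alike.

I therefore expect our assembly to recover fewer complete genes than theirs, possibly substantially fewer. I'm moderately confident of the direction, but can't put a number on the gap. I would give the student a small core set of families for now, then compare BUSCO completeness for the two assemblies and expand the list using whichever is better, probably the partners'.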